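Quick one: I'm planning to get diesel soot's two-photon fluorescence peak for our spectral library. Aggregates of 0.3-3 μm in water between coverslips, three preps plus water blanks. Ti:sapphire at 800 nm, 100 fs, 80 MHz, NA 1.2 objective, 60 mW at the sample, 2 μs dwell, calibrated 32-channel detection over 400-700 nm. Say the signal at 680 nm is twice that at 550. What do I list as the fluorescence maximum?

Don't list one from this run, because that red signal is probably incandescence. At 60 mW you're delivering 0.75 nJ per pulse into a submicron spot, roughly a few tenths of a joule per square centimetre, about 160 times per dwell. Soot absorbs strongly at 800 nm, so that can heat it to glowing, even in water. A twofold rise from 550 to 680 nm fits a thermal emitter at roughly 3,000 K, whose peak lies beyond your detector's range. Water blanks won't reveal this.

Start below 1 mW on fresh aggregates and increase gradually. List a maximum only if it stays fixed, with roughly quadratic power dependence and no bubbles or particle damage.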